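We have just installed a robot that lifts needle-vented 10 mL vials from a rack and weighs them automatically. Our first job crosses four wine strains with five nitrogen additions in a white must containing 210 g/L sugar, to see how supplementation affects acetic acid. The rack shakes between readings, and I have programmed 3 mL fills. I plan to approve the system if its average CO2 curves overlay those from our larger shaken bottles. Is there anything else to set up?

Reprogram the robot to dispense 5 mL and keep the rack stationary. Automating the balance leaves the vial's behavior unchanged, and this combination repeats best among those tested. Agitation introduces extra vial-to-vial variation, likely from oxygen, which could bury a modest nitrogen effect.

Your acceptance test also needs changing. An agitated 3 mL fill can overlay the bottle curves while accumulating far more acetaldehyde and acetic acid than wine contains. Merely increasing the volume is insufficient, since agitated 5 mL fills remain noisier and tend toward lower acetic acid than stationary ones.

Other groups have had mixed results, and your robot moves vials during weighing, so commission it this way:

1. Ferment your four strains at one nitrogen level, with six replicates under each rack setting.
2. Express each trait's standard deviation as a percentage of its mean within strains, and average over strains.
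3. Sum kinetic and metabolite percentages separately, preferring the setting with smaller sums.
4. Once sugar is below 1.5 g/L, check for approximately 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.

Then run every nitrogen dose under that one setting.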